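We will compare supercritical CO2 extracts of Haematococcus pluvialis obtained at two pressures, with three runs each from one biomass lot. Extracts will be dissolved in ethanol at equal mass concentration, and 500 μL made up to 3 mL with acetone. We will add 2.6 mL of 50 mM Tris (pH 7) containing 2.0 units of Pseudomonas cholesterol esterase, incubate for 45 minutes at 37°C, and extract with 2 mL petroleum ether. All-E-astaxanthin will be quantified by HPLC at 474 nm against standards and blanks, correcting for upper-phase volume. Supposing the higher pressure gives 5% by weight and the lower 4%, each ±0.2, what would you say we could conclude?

Most Haematococcus astaxanthin is esterified, so I first need to know whether hydrolysis will finish. Could the ethanol inhibit it? It contributes 0.5 mL to about 5.6 mL, or 9%, and replaces acetone in a mixture that is still about 45% acetone. This enzyme is routinely used on carotenoid esters in roughly half organic solvent, so that substitution is modest. Both extracts also receive the same amount. To create the whole difference, cleavage would have to be consistently 20% lower in one extract, which I think unlikely.

Could the enzyme be overloaded? The concentration isn't stated, but an ordinary HPLC aliquot might contain roughly 0.1 to 1 mg of extract. That means 5 to 50 μg of astaxanthin, or at most about 0.17 μmol of its ester bonds, plus up to roughly 3 μmol in triglycerides. Two units nominally cleave 90 μmol in 45 minutes. Carotenoid esters react more slowly than the reference substrate, but there is considerable room for that, and substantial leftovers would show as late ester peaks at 474 nm.

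Then I consider recovery. Some acetone enters the petroleum ether, changing its volume and helping it dissolve these microgram quantities of free astaxanthin. The volume correction handles the change, and any remaining partition loss should be similar for both extracts.

I would conclude that the higher pressure gives an extract richer in all-E-astaxanthin from this biomass lot, by about one percentage point, or 25% in relative terms, measured as the free compound after hydrolysis. If ±0.2 is the standard deviation between runs, the gap is about six standard errors and is convincing. To say that it also recovers more astaxanthin per gram of biomass, I would need the mass of extract from each run.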